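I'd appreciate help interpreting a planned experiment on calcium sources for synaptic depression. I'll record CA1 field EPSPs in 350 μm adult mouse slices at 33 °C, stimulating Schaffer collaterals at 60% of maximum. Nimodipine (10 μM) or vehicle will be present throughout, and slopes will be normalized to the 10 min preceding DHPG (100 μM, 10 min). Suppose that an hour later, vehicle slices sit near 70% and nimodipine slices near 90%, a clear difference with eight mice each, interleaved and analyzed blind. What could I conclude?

The first thing I'd consider is whether nimodipine changes ordinary transmission enough to distort your comparison. Release at Schaffer collaterals depends mainly on P/Q- and N-type channels, so blocking L-type channels normally has little effect on low-frequency field EPSPs. Because the drug is present throughout, normalization also absorbs any steady change. To create your gap, it would have to cause an upward drift of roughly 30% over the recording, which is unlikely if the baselines are flat.

Selectivity is the other consideration, since 10 μM nimodipine can partly affect other channels, including T-type channels. However, this is a conventional concentration for slices, where penetration reduces exposure, and L-type block remains much the likeliest explanation.

You could conclude that nimodipine substantially attenuates DHPG-induced long-term depression, from about 30% to about 10%, supporting a contribution from L-type calcium channels under these conditions. That is roughly two-thirds less depression, although it doesn't mean those channels supply two-thirds of the calcium, because the relationship need not be linear. If the remaining 10% is reliably different from baseline, it could reflect incomplete block or a mechanism independent of these channels. Continuous bath application leaves open which cells hold the relevant channels and whether they act during induction or maintenance. Adding nimodipine only after DHPG washout would address the timing, but your main conclusion stands without that experiment.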